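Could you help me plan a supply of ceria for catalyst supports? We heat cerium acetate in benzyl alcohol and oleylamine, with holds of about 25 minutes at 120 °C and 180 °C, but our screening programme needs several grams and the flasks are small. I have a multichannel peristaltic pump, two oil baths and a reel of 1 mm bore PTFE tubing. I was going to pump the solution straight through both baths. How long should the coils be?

Start with 3 m per bath, but add a water feed and allow it to boil in the coils. Your solution on its own will clog hot tubing. With water present, steam is thought to propel the droplets of reaction liquid and keep the bore open. Leave off any back-pressure regulator and resist cutting the water to calm the flow, since either could sacrifice that effect.

1. Dry the cerium acetate and make it up to about 0.05 M in benzyl alcohol and oleylamine, 7:3 by volume.
2. Deliver this at 2 mL/min to a room-temperature T-fitting, with water entering the other arm at 1.5 mL/min.
3. Lead the stream through 3 m at 120 °C, 3 m at 180 °C and a final 3 m to cool. You do not need to match your flask holds.
4. Fix the outlet in a vented receiver, shielded inside a fume hood, because it may spit.
5. Collect the yellow particles from the phase beneath the emulsion, and wash them with ethanol and cyclohexane.
6. Time a tracer through the line. The formula πr²L/Q, using inner radius, length and total flow, gives about 40 seconds per zone but fails during boiling.
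7. Calculate theoretical output as concentration times precursor flow times 172 g/mol, here about 17 mg/min of oxide. Correct your powder mass by thermogravimetry before comparing, as about a fifth is water, ligand and carbonate. Adjust coil length according to that yield.
8. Examine flow and flask samples by electron microscopy and diffraction line broadening.

Budget for about a gram of powder an hour, some twenty times a small batch's rate. Expect separate, uniform single crystals near 6 nm instead of 3 nm, and decide whether that suits your supports. Long-term fouling and pressure swings are uncharacterized, so compare timed fractions throughout your runs.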